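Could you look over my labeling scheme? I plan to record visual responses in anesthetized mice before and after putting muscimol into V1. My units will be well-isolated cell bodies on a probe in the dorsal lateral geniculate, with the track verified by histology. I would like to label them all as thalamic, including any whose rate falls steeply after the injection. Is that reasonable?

Your electrode is recording somata inside the geniculate, which establishes their origin. Rate changes cause mislabeling when people record in the cortex and expect thalamic axons to be unaffected by muscimol. In anesthetized mouse V1, a large dose can cut those axons' average firing by about 80%, although labs disagree and anyone using that test should check it locally. You need no drug test of identity. Verify the track, apply your normal sorting criteria and label the units thalamic, reporting any slowing as a result.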